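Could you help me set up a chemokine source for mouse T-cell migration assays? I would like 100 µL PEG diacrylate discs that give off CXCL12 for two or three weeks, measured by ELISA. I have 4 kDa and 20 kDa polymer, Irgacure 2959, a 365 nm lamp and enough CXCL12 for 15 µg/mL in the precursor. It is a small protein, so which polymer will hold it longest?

Most people would mix the chemokine into the shorter polymer and cure it, hoping that a tight mesh will prevent a burst. The larger danger is that almost nothing detectable comes out. Initiator radicals probably damage or anchor a limited quantity of protein, and at 15 µg/mL that could be your whole dose. A looser mesh is unlikely to rescue it, and rehearsing with a concentrated, cheap protein would conceal the loss.

Load finished discs instead, and retain the positively charged CXCL12 with an anionic comonomer.

1. Make 0.5% w/v Irgacure in PBS at 70 °C, protected from light. Cool it and add 10% of your 4 kDa polymer and 5% 3-sulfopropyl acrylate potassium salt (SPAK).
2. Illuminate for ten minutes with oxygen excluded and no protein present.
3. Wash each disc for five days in 5 mL PBS at 37 °C, sterilise it, and give it three rinses.
4. Incubate it in 0.5 mL of CXCL12, initially 2 µg/mL, for 24 hours at 37 °C. Incubate a disc-free tube alongside.
5. Assay both solutions. Uptake is the mass in the disc-free tube minus the mass in the spent soak and any subsequent rinses.
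6. Move the disc into 2 mL of medium with serum. Collect and renew all of it at 2, 4 and 6 hours, daily through day five, and every two to five days thereafter.
7. Total the collected masses, each being concentration times volume, and divide by uptake. Check that individual collections are strong enough to drive migration.

Weeks of release by this route have been shown only for IL-4 in vitro, so begin with a small CXCL12 batch. Compare migration towards late samples, fresh chemokine at the same concentration, and medium from unloaded discs. Then vary the soak to set the dose and the SPAK to set how long it lasts.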